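Seeing collagenase in a tissue digestion recipe, one might write off collagen IV as a mass spectrometry signal. In fact it stays prominent, probably because the enzyme leaves its readily detected end domains intact.

The detergent Empigen also destroys less than expected. It removes loose protein associations from RNA, but the exon junction complex, locked around the strand, remains. Both treatments spare particular features.

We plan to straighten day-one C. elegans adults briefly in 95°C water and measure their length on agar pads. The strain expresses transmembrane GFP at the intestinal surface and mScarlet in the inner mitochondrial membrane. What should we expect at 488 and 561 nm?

A lethal step tempts us to predict total loss, but secured signals often have a different fate from the whole specimen. Heat substitutes for enzyme or detergent, and anchored GFP for the resistant portion. Skipping fluorescence would waste a good image.

Expect GFP to stay bright and in position, with gut autofluorescence nearly gone at both wavelengths, for unknown reasons. The analogy fails for mitochondria, whose reporters dim or become disorganized even when membrane-bound. Proceed as follows:

1. Add about 1 ml of 95°C water to rinsed worms and cool promptly.
2. Choose the shortest exposure, from seconds to a minute, that clears granules in untagged controls.
3. Check GFP pattern and brightness against live siblings at identical settings.
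4. Use live worms for mitochondria and for lumen shape, which heat rounds.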